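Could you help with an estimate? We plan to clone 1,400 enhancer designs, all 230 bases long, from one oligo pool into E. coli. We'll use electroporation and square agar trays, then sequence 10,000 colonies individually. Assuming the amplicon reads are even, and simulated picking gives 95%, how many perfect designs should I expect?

Your estimate assumes that a mixture keeps its proportions through processing. Where recovery varies between sequences, some become scarce, and sampling harder mostly returns the others. Short-read genome drafts show this: transfer RNA genes in long repeats drop out however deeply you sequence. Your colonies are the equivalent of that draft, so counting on 1,330 enhancers could leave you hundreds short.

For now, allow for about 700. Equal length and even input don't prevent severe skew during cloning. Its cause is unresolved and the evidence is slim, but amplicon simulations may overshoot by roughly 10 to 45 percentage points. Some pools do clone evenly, so measure yours.

Plate enough to scrape many times 10,000 colonies while keeping trays for picking. Sequence the scraped plasmids with minimal amplification and repeat the simulation, including undetected designs and your pilot clones' error rate. If it levels off early, order the missing enhancers as a smaller pool. Even tripling the picks may gain only a few points.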